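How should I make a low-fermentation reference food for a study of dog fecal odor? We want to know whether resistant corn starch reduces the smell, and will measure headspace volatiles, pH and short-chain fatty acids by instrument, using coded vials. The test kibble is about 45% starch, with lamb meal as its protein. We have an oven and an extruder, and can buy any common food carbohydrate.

Subjective sniffing is the standard objection to odor work, but instruments and coded vials take care of it. The harder issue is that, if you remove the starch, your reference needs a great deal of some other ingredient. Anything supplied in such quantity may move the baseline, and a moved baseline looks exactly like a treatment effect.

Many people would reach for dextrose. Yet at about 45% it can bring on diarrhea, probably osmotic, with elevated pH, scant fatty acids and changed bacteria. Your kibble would seem to promote fermentation, and any difference in smell would be attributed to resistant starch when it might come from sick reference dogs.

Use your extruder to cook the same recipe thoroughly, or buy pregelatinized starch, and measure resistant starch in the finished foods. Published experience with sugar controls is mixed, and the alternatives aren't guaranteed either, so try your choice in a few dogs first. You want steady intake and weight, and stools of 3.5–4 where 1 is liquid and 5 is hard. Compare odor only among foods that meet that standard, and include several resistant starch levels, because fermentation may change little between 0.5 and 2%.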